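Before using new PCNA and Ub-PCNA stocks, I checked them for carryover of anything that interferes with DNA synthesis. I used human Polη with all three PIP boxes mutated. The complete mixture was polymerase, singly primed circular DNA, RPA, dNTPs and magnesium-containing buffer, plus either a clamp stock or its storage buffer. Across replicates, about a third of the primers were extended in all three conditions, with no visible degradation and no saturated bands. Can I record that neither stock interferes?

Extension in these lanes reflects how readily the polymerase reaches the primer end and adds nucleotides. PCNA can change that access once RFC uses ATP to load it around the DNA. Under those conditions, Polη without PIP boxes is inhibited by either clamp, apparently through obstruction, and equal lanes would call for troubleshooting.

Your mixture contains no RFC, and a circle has no free end for a ring to slide over. The clamps therefore remain in solution. Equal extension is the expected result for clean stocks, and the ordinary comparison with buffer applies.

1. Calculate the fraction of primers extended beyond the same length in every lane.
2. Divide each stock's value by the storage-buffer value.
3. Confirm that the ratios lie within your usual replicate scatter around one.

With most primers still unused and the bands unsaturated, an appreciable loss of activity should have been visible. Record that neither stock detectably interferes at the concentration tested, and go ahead with them. Whether they load and stimulate wild-type Polη is a separate question for your normal functional assay.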